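A gadolinium probe with a short peptide attached can be a stronger MRI contrast agent in a concentrated tube than in a dilute one, probably because its molecules cluster. I've been reading how the customary straight-line fit forbids any such change, and so inflates the dilute potency. The number that comes out carries the error of the restriction that went in.

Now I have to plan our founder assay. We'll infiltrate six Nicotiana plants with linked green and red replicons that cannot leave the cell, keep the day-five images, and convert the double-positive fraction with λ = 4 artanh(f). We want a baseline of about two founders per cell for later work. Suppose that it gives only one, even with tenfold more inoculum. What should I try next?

My formula has a restriction too, since it allows the colours no share but a half. That is my straight line, and λ is my slope. The error runs the other way, though: a scarce colour means few mixed cells, which drags λ down. Two founders with a 15% green share would read as almost exactly one. I could discard a perfectly good construct.

The chemists need a wide concentration series, but I can relax my assumption using the images I'll already have. One plasmid guarantees equal delivery, while green's part in founding can still be just 13–32%. No amount of precision in f will untangle that from founder number. So I'll rescore every leaf as green-only (G), red-only (R) and both (B), and take λg = ln(1 + B/R) and λr = ln(1 + B/G). Their sum is the founder mean, and λg over that sum is the share. If imbalance explains the shortfall, green-only cells should be rare and the sum should rise towards two.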